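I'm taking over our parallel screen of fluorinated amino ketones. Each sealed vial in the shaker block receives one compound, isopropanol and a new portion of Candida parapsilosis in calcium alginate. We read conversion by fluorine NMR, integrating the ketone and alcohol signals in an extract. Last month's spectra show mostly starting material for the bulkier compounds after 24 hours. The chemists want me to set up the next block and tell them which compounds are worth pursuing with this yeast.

Every vial so far has shared one unexamined choice, which is calcium. With this yeast, zinc-set beads can give much more alcohol from slow ketones, including those bearing amines. A calcium-only screen could therefore reject usable compounds, however accurate the NMR. Zinc beads wear out sooner on recycling, but my vials never see recycled beads.

Each compound will get paired vials, one per ion.

The common slurry needs 0.8 g sodium alginate in 40 mL water, dissolved at 50 °C and cooled, plus 4 g freeze-dried cells in 20 mL water. After an hour's stirring, I'll form 1.5–2 mm beads in cold 2% w/v zinc chloride or calcium chloride, leave them 12 hours, and rinse three times with 50 mM Tris (pH 7.5).

Vials will run at 30 °C with 0.3 g beads per mL of 25 mM Tris (pH 7.0), 10 mM substrate and 4% v/v isopropanol. I'll extract samples at 2, 4, 8 and 24 hours.

Support for zinc covers few substrates, so I'll repeat promising pairs and check their enantiomeric excess by chiral HPLC.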